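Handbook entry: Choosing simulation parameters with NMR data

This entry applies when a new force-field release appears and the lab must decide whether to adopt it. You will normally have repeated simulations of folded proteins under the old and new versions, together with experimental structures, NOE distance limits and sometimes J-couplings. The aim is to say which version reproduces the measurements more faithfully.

An NOE is an average over many molecules, weighted toward short distances, so no single run has to satisfy every limit.

1. Simulate dozens of varied, ligand-free monomers in triplicate under matched conditions. Repeats of one protein cannot reveal how much proteins differ.
2. Merge equal-length runs using R = [mean(r^−p)]^(−1/p), with r averaged the same way within each run. Take p = 3 up to about the tumbling time and 6 well beyond it. Unmerged scores can inflate violations.
3. Average max(0, R − limit) across every restraint. Correct for pseudoatoms once, because doing it twice hides violations.
4. Check assignments wherever large violations cluster, because one residue can swing the result. Apply justified fixes to both versions, reporting scores before and after.
5. Also assess J-couplings, hydrogen bonds, surface areas, compactness, secondary structure and size-normalized RMSD, because improving one often worsens another.
6. Fit mixed-effects models with version fixed and protein random, nesting replicates for per-run metrics. Use likelihood-ratio tests and control the false discovery rate, since comparisons are numerous.
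7. Omit each protein and replicate in turn, because one unstable system can produce the apparent advantage.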